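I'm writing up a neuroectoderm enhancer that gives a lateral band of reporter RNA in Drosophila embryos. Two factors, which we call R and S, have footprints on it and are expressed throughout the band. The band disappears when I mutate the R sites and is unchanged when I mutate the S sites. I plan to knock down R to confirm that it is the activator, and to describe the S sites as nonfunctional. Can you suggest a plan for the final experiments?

Following a site mutation with a knockdown is the customary route, but it cannot settle this. The band would disappear whether R activates or merely shields the enhancer from repression by S. Such shielding would also make working S sites look useless.

First, mutate the S sites in your blank R construct, avoiding other predicted or footprinted sites. Whether the band returns matters more than anything else you could measure.

Next, process that line alongside your existing three, and express band intensity relative to a co-stained reference.

Then compare S mutant minus wild type with double minus R mutant. If only the latter is clearly positive, the R sites counter repression through the S sites, and may also activate. If both prove positive, S is a conventional repressor opposing an activator. A blank double leaves R a plausible activator without excluding some other hidden repressor.

If the band returns, misexpress S with all four reporters. Direct repression should require the S sites. Should you submit before making the double, report both roles as unresolved.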